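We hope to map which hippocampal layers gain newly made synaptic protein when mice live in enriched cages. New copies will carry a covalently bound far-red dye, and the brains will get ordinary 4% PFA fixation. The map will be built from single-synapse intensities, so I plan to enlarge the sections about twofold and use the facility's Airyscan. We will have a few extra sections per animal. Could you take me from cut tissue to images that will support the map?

The map needs intact layers and measurable dye. A standard protocol would soften the tissue with protease or hot SDS, but the recipe below reaches about twofold without that step and shows no visible cracks. The omission is intended to preserve dye, though how much it saves in this gel hasn't been established.

Start with one extra section, because results differ between labs. With more acrylate, crosslinker and anchor, unsoftened brain typically cracks or deforms in water. Nobody knows what causes the difference, so use this recipe whole.

1. Image the unexpanded section, recording landmarks across the layers.
2. Incubate it for 1 hour in 0.033 mg/ml acryloyl-X in PBS.
3. Move it to PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO, and 2 mg/ml each of TEMED and APS. Shake on ice for 30 minutes.
4. Let it polymerize in a chamber for 1 hour at 37°C.
5. Cut away excess gel and give it three 1-hour washes in pure water.
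6. Lay it flat in a glass-bottom well, under a coverslip secured with silicone grease. If it drifts, use a well precoated with 0.2 mg/ml poly-L-lysine containing 1:500 Photo-Flo.
7. Collect Airyscan stacks with a 40×/1.2 water objective and 57 × 57 × 230 nm voxels.
8. Remeasure the landmark distances, and inspect for cracks and distortion.

Expect dimmer images, since doubling each dimension dilutes the dye about eightfold. To judge real loss, subtract background and sum the fluorescence through the same piece of tissue before and after. If the signal is weak, review labeling and imaging rather than adding softening.

If the section is torn or warped, hold the others while you review the recipe, fixation and thickness, and pilot any change. If it is sound, evenly doubled and bright enough, expand both housing groups without softening and build the map from those stacks.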